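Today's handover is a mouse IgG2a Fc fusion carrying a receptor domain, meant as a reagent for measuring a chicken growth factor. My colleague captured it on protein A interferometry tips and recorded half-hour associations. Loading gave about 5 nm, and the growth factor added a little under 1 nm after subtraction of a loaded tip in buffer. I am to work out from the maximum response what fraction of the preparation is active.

A quick calculation could condemn a good preparation as partly inactive. If binding its partner makes the fusion leave protein A faster, the maximum response is depressed by a loss that the buffer tip never experiences. Losing just a tenth of my load would erase about 0.5 nm, much of the signal I am interpreting. Binding and shedding can even cancel into a convincing plateau.

So I will first run three equally loaded tips for up to two hours, one in the top growth factor concentration, one in an irrelevant protein, and one in buffer. A fourth, carrying an unrelated antibody, goes into growth factor. I am looking for an unsubtracted trace that peaks and then declines faster than the buffer trace, only with the correct partners. It need not sink below the reference to count.

If that happens, I will attach the fusion covalently to amine-reactive tips and measure binding there. Even otherwise, I will compare shapes and constants between the two surfaces before using a half-hour plateau to judge activity.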